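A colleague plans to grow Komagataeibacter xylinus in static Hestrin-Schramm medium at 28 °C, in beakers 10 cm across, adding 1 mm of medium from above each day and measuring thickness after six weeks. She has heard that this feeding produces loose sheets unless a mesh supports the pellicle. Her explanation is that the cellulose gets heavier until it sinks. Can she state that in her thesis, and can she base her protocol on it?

She can state the effect as fact, but she should offer weight only as a possible contributor. In this system, even 1 mm of medium a day submerges an unsupported pellicle, and unbonded sheets pile up. Mesh fixed at the starting surface keeps the first pellicle from sinking, and the same feeding then gives one thicker, cohesive slab. That success doesn't reveal why the pellicle would otherwise go down, because a support would hold it up whatever the cause.

A suitable thesis sentence is: "Daily top-feeding submerges unsupported pellicles, possibly in part because they gain weight." She shouldn't build a feeding schedule around a supposed critical weight. The following protocol works whether or not her explanation is right.

1. Choose stainless steel mesh with openings near 1 mm. Cellulose grows into this size but comes away fairly easily. It merely rests on 0.18 mm mesh, and it grips 2 mm mesh so firmly that more is lost at harvest.
2. Secure the sterile mesh at the meniscus of the inoculated medium before any pellicle appears, and keep it there for the whole run.
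3. Wait for the first pellicle to form in the mesh.
4. Add 0.1 mL of medium per square centimetre from above each day. Her beakers have a surface of about 79 square centimetres, so each takes about 7.9 mL.
5. Leave room for slightly under 1 mm of growth daily. For six weeks, 6 cm above the mesh is ample.
6. Peel off the slab and measure it.

She should also avoid writing that growth into the mesh is what makes the slab cohesive, since support from underneath might be sufficient. The decision is to keep "possibly" in the sentence about weight and fit 1 mm mesh in every beaker on the day of inoculation.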